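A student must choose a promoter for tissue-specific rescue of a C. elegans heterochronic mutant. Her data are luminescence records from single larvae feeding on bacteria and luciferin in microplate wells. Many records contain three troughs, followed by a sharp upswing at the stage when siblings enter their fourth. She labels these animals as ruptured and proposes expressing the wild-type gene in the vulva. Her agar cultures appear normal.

The upswing sits where the fourth trough belongs.

**Why does that matter for her promoter?** It can signal unshed pharyngeal cuticle in a living animal, so vulval rescue might target the wrong tissue.

**Which animals should she inspect?** She needs worms retrieved from affected and unaffected wells, matched to their records, because the defect may vanish on agar.

**What decides the tissue?** Microscopy does, since this reading is supported in only one genotype. Cuticle stuck through the mouth plug indicates failed shedding, while tissue extruded through the vulva indicates rupture.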